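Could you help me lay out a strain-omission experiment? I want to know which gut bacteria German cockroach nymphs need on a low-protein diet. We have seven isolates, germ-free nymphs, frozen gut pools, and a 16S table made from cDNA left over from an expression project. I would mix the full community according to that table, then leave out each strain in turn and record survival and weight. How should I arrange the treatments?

Settle the full mixture first, because every omission is judged against it. Your cDNA table reflects ribosomes, whose number per cell varies with taxon and growth state, but you will be dispensing cells. It may inflate the leading strain or promote the wrong one. The mixture could then be harmful, and omitting an overdosed but normally useful strain would make that strain look like a burden.

Extract DNA from replicate frozen pools by bead beating and repeat the survey. Divide each member's mean relative abundance by the total for all seven. Bring separate cultures to equal viable density in nutrient-free buffer and combine those fractions by volume, taking the total dose from plate counts of the colony's food.

Experience differs between labs and recipe evidence is thin, so pilot this mixture against naturally colonized and germ-free nymphs. Compare survival and weight, and culture survivors' guts. If it performs poorly, reduce the dominant strain first.

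Once it performs like the natural community, run the seven omissions at a constant total dose alongside the full mixture and both controls, with containers as replicates.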